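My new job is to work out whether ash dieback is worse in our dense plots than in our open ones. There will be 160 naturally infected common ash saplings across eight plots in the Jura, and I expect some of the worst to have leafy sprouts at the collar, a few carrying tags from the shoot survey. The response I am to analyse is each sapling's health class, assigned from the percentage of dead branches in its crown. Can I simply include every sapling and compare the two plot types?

These data come from someone standing back from a sapling, estimating how much of its crown has died and converting that percentage into a class. There is one value per tree, and the lesions and survival of tagged shoots play no part in it.

The collar sprouts make me pause, because I know where they cause trouble. On naturally infected common ash saplings, shoots with upwards of 20 leaves show less leaf necrosis and much less death by the next growing season than ordinary shoots, though only a small comparison with no matching lies behind that. Since they mostly grow at the base of severely affected trees, averaging them into shoot scores can make those trees seem better off than they are.

For that to affect me, a shoot score would have to feed into my response, and none does. A sapling with three quarters of its crown branches dead gets the same class whether its collar sprout is spotless, diseased, tagged or untagged. It makes no difference whether sprouts owe their good scores to vigour or to when and where they are tagged. The ordinary analysis is right.

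My steps are these.

1. I will make a table with one row per sapling, giving its plot, plot type and crown class.
2. I will calculate the proportion of saplings in each class for every plot, and graph the dense and open plots next to each other.
3. I will fit an ordinal regression of crown class on plot type, with plot as a random effect because neighbouring trees share their conditions.
4. I will report the odds ratio for being in a worse class in dense plots, with its confidence interval.

All 160 saplings go into that comparison, with their classes just as the field team assigns them.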